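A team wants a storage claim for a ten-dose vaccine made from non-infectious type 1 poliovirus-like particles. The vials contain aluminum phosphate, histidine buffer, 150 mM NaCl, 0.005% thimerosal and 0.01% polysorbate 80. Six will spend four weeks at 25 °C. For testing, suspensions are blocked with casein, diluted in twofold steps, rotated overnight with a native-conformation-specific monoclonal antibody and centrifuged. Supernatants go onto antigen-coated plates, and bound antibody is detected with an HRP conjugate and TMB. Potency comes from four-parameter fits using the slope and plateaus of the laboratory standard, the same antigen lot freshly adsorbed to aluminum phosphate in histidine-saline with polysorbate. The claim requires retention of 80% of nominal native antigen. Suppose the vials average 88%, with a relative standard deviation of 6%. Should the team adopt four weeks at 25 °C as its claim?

Let's see first whether scatter threatens the claim. A relative standard deviation of 6% is about 5.3 percentage points, so six vials give a one-sided 95% lower limit near 84%, which passes. Could the aluminum phosphate soak up antibody and mimic antigen? We block with casein, and the standard contains the same adjuvant, so that should largely cancel. Polysorbate is also in both, and the monoclonal should ignore unfolded particles.

Thimerosal, however, is only in the vials, and it is known to damage native poliovirus antigen. We might feel reassured, since damage ought to show as low potency. But let's follow it through the assay. It is soluble, so it stays with the antibody overnight, remains in the supernatant and lands on the antigen coating the plate. It should be washed away before the HRP arrives, so enzyme inhibition is unlikely. The coating, though, meets it directly. If that antigen loses its native epitope, or the antibody is impaired, less antibody binds and the colour falls. In this format, we read less colour as more native antigen in the vial.

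The preservative could therefore both damage the vaccine and hide the damage. Dilution may make the interference negligible, but thimerosal is diluted in step with the antigen, and imposing the standard's slope and plateaus could disguise an abnormal curve. Tight replicates cannot help us, because every vial would share the bias.

We should not adopt the claim yet. I am confident that this gap needs closing, though we have not shown that 88% is wrong. We should run antigen-free formulation, with and without thimerosal, through the whole assay at the same dilutions. If the signals match, we can adopt the claim, and if thimerosal lowers the signal, the vials need retesting with it washed out.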